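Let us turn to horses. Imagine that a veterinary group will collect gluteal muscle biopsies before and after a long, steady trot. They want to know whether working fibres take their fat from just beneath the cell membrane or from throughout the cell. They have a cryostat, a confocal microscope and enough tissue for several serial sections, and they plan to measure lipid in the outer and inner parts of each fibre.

Most of you would reach for Oil Red O and see which part fades. In vastus lateralis from lean, sedentary young men, though, that dye places nearly half its signal at the edge, compared with just over a quarter for BODIPY 493/503. It may also show purely peripheral depletion where BODIPY shows losses in both places. The explanation is still open, but BODIPY finds more droplets and measures content more repeatably. Those are human patterns, so for horses we start with BODIPY and include a check.

First, cut 5 µm cryosections and put each animal's two biopsies on the same slide. Fix them in 3.7% formaldehyde for 1 hour and permeabilise in 0.5% Triton X-100 for 5 minutes. Label fibre type and laminin, using antibodies that work in horse tissue, then give them 20 minutes in BODIPY in the dark.

Next, excite at 488 nm and collect at 570–650 nm. Book the microscope for within a day of staining, because counts in repeatedly imaged sections can drop by about a quarter in three days.

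Begin with at least 13 fibres of each type per biopsy. Divide each into a 5 µm border and a centre, keep thresholds uniform, and calculate 100 × stained area / region area. Record droplet density and size too. If you want the subsarcolemmal pool specifically, try a 2 µm border and see whether the answer moves.

Now for the check. Stain neighbouring sections with each dye, and compare droplet counts and edge shares. Follow the same fibres through serial sections to obtain each dye's coefficient of variation, 100 × SD / mean, and set your exercise effect against it.

Finally, test the region-by-time interaction, since one significant region does not establish a regional difference. If an edge preference appears only with Oil Red O, do not report it as a property of horse muscle.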